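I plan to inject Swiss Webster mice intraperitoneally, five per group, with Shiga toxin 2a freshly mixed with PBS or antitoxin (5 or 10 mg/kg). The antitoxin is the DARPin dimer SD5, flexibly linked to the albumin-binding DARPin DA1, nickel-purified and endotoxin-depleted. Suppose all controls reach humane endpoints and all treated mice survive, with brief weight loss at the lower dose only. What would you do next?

Let's start with what a premix test assumes. It comes from antiserum testing, where the neutraliser binds toxin in the tube and then persists in the animal. A small DARPin dimer would be cleared quickly, which is why we have DA1.

Could DA1, or the albumin it recruits, obstruct SD5 and make us underestimate it? The flexible linker makes serious obstruction unlikely, and complete survival at both doses shows ample activity with albumin present. Brief weight loss at 5 mg/kg fits a little toxin escaping neutralisation, so we have no reason to redesign the fusion.

Our real limit is that premixing gives the antitoxin a head start. We have shown protection, but patients arrive after toxin has begun entering tissues.

Next we should test delayed treatment, giving 10 mg/kg by a separate route, such as intravenously, at increasing intervals after the same challenge. We would keep vehicle controls and a premixed group as the positive control, and follow weight, creatinine, urea and kidney histology under the same humane endpoints. Measuring the fusion's serum half-life would tell us whether repeat dosing is needed. If a useful rescue window emerges, we can move to an established infection model.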